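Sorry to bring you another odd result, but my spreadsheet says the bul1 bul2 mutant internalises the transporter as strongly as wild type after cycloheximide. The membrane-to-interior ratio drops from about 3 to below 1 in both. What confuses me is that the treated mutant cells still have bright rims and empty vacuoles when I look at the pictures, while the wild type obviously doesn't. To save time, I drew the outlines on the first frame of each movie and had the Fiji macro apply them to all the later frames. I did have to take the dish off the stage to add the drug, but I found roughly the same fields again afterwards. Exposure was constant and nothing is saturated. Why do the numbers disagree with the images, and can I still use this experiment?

Your outlines almost certainly stopped matching the cells when you moved the dish. A shift of a few pixels puts the membrane mask on background and the bright rim inside the interior mask, collapsing the ratio. Overlay the outlines on a treated frame to confirm.

The experiment should be usable once you reanalyse both strains:

- Register the raw movies with StackReg (Rigid Body), ideally using brightfield, and recheck the overlays.
- If cells moved or grew, segment each frame afresh, again on brightfield so that fading rims don't bias selection.
- If the fields don't match, compare populations at each time point.
- Subtract background before taking ratios.

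Your pictures suggest that the mutant is protected, which ten hand-measured cells per strain would quickly check. Next time, add the drug on the stage as an equal volume of warm 2x solution.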